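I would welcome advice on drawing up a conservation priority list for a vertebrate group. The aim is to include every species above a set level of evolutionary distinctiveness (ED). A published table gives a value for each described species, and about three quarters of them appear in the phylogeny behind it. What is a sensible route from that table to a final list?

Begin with the quarter missing from the phylogeny. Their values are imputed, so filtering the whole table at once could admit or reject them wrongly. Flag them all, even the low scorers, and find out how they were filled in.

Where gaps are random, expect genus or family means to be roughly 40% high and sharing relatives' ED to be 30–50% low. The hybrid in the 2018 tetrapod lists averages about right under those conditions, yet many of its turtle scores are high. Different labs get different results, which makes checking your clade essential.

Next, build taxonomically complete dated trees from the best-sampled phylogeny, estimating positions for unsequenced species with, for example, PASTIS and MrBayes. Compute ED = Σ(L/n) along each root-to-tip path, with L the branch length and n its descendant species count. Compare the medians across trees with the table, keeping flagged and unflagged species apart. Movement among unflagged species calls for a look at dating, sampling and taxonomy. Then apply your threshold to the new medians.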